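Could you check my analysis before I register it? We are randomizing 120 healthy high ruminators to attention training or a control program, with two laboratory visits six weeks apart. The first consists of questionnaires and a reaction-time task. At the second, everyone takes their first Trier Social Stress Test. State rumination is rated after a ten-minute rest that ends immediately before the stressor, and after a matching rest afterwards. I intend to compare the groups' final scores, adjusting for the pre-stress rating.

Your analysis fits this design. Rumination increases can nearly vanish when people undergo the same social stressor again, but your opening visit contains no stress test, so everyone is exposed only once. Your baseline also sits directly before the task, leaving no interval for scores to slide unnoticed.

Go ahead and regress post-stress rumination on group and pre-stress rumination, then report the adjusted group difference with its confidence interval. Base power on an ordinary first-exposure response, and confirm as usual that rumination rose in the control group.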